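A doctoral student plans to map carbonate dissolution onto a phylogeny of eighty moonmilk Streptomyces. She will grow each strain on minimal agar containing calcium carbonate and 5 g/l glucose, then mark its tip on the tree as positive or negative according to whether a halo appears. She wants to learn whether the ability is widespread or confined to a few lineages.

**1. How could her plates distort the pattern on the tree?**

They could mark most dissolvers as negative. On minimal agar, glucose suppresses carbonate dissolution in many moonmilk Streptomyces. The majority clear when no sugar is added, while her recipe yields roughly one positive for every three on the sugar-free plate. A widespread ability could therefore look rare, and apparent evolutionary losses could simply be strains whose activity is suppressed. Repeating the same plates would repeat the error.

**2. How should she carry out the assay?**

Her primary medium should be minimal agar with 2 g/l CaCO₃ and no added sugar. One possible base contains 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar in each litre. Whether the sugar response holds with this nitrogen source remains to be shown, and a matching batch with 5 g/l glucose will let her see for herself.

She should spot the strains in duplicate on both media, set uninoculated plates beside them, and incubate at 28°C for 4 weeks. She should then record growth and halos as separate observations. If clearing is absent from both media, she should examine growth and review the nitrogen source before entering negatives.

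**3. Does she need both plates for all eighty strains, and what should she map?**

Yes, because each misclassified tip could suggest a false gain or loss, and about a tenth of strains clear only with glucose. Dilute nutrient agar offers no shortcut. Although glucose enables some strains to clear it, it detects many fewer than minimal agar without sugar.

She should map sugar-free clearing as the main character, display the glucose result beside it, and count a strain as able to dissolve carbonate in culture if either plate shows a halo.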